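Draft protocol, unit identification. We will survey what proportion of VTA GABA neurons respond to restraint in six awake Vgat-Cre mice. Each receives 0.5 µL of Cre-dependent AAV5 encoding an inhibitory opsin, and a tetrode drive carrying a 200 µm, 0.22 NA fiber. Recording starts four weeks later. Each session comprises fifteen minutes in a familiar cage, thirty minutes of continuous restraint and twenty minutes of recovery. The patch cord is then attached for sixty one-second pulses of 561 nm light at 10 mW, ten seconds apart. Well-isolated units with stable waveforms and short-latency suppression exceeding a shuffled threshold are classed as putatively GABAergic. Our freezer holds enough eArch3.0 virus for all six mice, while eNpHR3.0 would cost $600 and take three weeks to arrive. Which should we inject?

The virus in your freezer is the natural choice unless something in this protocol makes a proton pump misidentify cells or distort their restraint responses. The main concern with eArch3.0 is that prolonged activation shifts pH and can increase spontaneous release from terminals. That is chiefly a problem of sustained illumination over minutes, whereas you use one-second pulses ten seconds apart and read out somatic spiking. Your light also comes after baseline, restraint and recovery, so it cannot alter the responses already recorded.

Could the order cause trouble the other way, with restraint compromising the tagging? Stress can alter chloride regulation in VTA GABA neurons, but eArch3.0 hyperpolarizes by exporting protons and does not rely on the chloride gradient. eNpHR3.0 should still inhibit too, since it is a pump, but it loads cells with chloride, so you gain nothing there by switching.

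Then there is the light itself. Ten milliwatts from a 200 µm fiber can warm nearby tissue and change firing, but your duty cycle is only about 10%, and thermal effects build more slowly than direct opsin inhibition, so your latency criterion works against them. You would also use the same light with either opsin. Indirect network effects are likewise shared. Silencing GABA neurons should mainly disinhibit their neighbors, which would not pass a suppression test, and your label of putative covers the remaining ambiguity. Very slowly firing cells will be hard to tag, but that is true of any inhibitory opsin.

Finally, 561 nm drives eArch3.0 well, four weeks is a normal expression period for AAV5, and your waveform criterion addresses drift between restraint and tagging. None of this gives you a benefit worth $600 and three weeks. Inject the eArch3.0 in all six mice and run the protocol as drafted. I am confident in that choice.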